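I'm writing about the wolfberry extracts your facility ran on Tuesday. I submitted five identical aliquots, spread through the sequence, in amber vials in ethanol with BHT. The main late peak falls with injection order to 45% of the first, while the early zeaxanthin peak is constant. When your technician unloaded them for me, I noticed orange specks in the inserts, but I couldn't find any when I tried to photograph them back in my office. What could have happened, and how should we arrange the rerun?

Most likely the late peak, presumably zeaxanthin dipalmitate, crystallised in the chilled autosampler. It is much less soluble in cold ethanol than free zeaxanthin, and the specks would have redissolved as the vials warmed, so your material is probably intact.

To check, we should warm the last vial to room temperature, vortex it and reinject. Recovery of the peak would strongly support precipitation. If it stays low even after adding MTBE and allowing for dilution, we should suspect degradation and extract afresh.

For the rerun, please prepare five aliquots about fivefold more dilute, in tightly capped amber vials. Dissolve the dried extract in one volume of MTBE, then add two of ethanol, keeping the BHT to limit oxidation. We would use a 20 °C tray, since the ester can come out of cold solution even with MTBE present. We would make 5 µL injections over the same time span, looking for no downward trend and agreement within the method's usual repeatability. If the peak still falls, we can go to 1:1 ethanol/MTBE, peak shape permitting. Please don't use Tuesday's ester values.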